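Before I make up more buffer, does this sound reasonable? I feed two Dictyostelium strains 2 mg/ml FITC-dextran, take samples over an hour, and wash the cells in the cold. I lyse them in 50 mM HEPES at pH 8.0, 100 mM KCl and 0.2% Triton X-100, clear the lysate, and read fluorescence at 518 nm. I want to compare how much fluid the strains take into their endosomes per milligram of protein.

Your buffer is fine for this. KCl becomes a concern when Dictyostelium vesicles must be isolated intact and still acidic. There, more than about 25 mM monovalent ions can cause clumping and a loss of acidity that ATP may not repair, so one uses low-salt HEPES/Tris with 210 mM sucrose. Even that finding varies among labs and should be checked with a salt series.

Your Triton dissolves the vesicle membranes and releases the dye into a common buffer. You have no gradient to preserve, and releasing the dye usefully removes the acid quenching of FITC.

Go ahead as planned. Wash all samples identically, and subtract a time-zero sample to allow for surface-bound dextran. Excite near 494 nm and convert the readings with FITC-dextran standards made in your lysis buffer, checking that they fall in the linear range. Divide the dextran mass by the feeding concentration to get volume, then normalize using a detergent-compatible protein assay. Compare the early, linear slopes across independent cultures.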